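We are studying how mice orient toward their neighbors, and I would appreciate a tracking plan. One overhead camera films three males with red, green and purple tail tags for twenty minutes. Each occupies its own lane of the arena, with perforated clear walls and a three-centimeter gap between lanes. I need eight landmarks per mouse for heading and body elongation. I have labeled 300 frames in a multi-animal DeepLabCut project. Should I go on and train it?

Yes, train the project you have. Multi-animal mode runs into trouble when bodies touch or overlap, because it then struggles to decide which points belong together and drops or swaps them. For distinguishable animals in such crowds, a single-animal project with separate parts for each individual can recover more. Your mice are in separate lanes, so their bodies never overlap from above, and rebuilding would gain you little.

Make sure your labels cover all three lanes and include turning, grooming and rearing at the walls. Train the network, analyze a few videos, and stitch the tracklets with the number of animals set to three. Confirm that each track stays in its own lane, which gives you a simple identity check.

Next, hand-label some frames from recordings that were not used for training. Count how many of those points the model recovers within a tolerance tight enough for your heading estimates. If a particular posture is tracked poorly, add examples of it and retrain. Then process the remaining sessions.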